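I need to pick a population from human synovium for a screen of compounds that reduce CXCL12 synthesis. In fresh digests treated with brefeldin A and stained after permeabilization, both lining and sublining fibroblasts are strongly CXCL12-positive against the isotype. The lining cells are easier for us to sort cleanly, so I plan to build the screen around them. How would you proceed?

First stain intact, cold cells for CXCL12, alongside a matched aliquot stained after permeabilization. Your existing signal includes chemokine stuck to the outside, regardless of brefeldin A or a clean isotype, so you risk screening cells with little synthesis to inhibit.

Fix and permeabilize the surface aliquot after staining, acquire both identically, and remove each one's background. The permeabilized median minus the surface median roughly estimates each population's internal pool. Then measure CXCL12 transcript in both sorted populations, and build the screen on cells with convincing internal protein and message.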